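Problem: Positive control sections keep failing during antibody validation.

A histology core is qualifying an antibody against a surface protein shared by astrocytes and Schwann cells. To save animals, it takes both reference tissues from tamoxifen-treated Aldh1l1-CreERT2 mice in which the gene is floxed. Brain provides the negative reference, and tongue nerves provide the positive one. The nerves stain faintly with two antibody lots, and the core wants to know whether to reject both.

Likely cause: The positive reference may itself be a partial knockout. Despite its reputation as an astrocyte line, this driver can lower floxed proteins in tongue nerves, where Schwann cells express Aldh1l1. A good antibody would then stain weakly.

Remedy: Replace the reference with tongue from tamoxifen-treated Cre-negative littermates before rejecting either lot or raising its concentration. Stain both genotypes together. Trace nerves in an independent channel, subtract background, and average the intensity within S100-positive areas for each animal. Bright Cre-negative nerves beside faint Cre-positive nerves point to deletion. Faint nerves in both send you back to the antibody or protocol.

Confirmation: Evidence for this effect covers only one protein, and efficiency in healthy tongue is uncertain. Co-stain your blocks for Aldh1l1 and S100, and look for Cre reporter activation in SOX10-positive cells if reporter tissue is available.

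Caution: Do not reuse these nerves as a clean negative either. Unrecombined glia, lingering protein and any axonal or vascular expression can all leave real signal.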